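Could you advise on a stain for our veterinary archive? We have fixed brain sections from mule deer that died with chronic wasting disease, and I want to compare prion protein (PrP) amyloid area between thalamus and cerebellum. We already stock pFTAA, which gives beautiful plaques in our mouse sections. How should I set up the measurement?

The usual approach is to stain and threshold everything bright, but that assumes pFTAA binds every amyloid core. In human Gerstmann–Sträussler–Scheinker disease, it labels A117V plaques yet can miss F198S cerebellar cores, lighting a rim that is probably amyloid-β (Aβ) instead. That evidence is slim and does not predict what deer tissue will do, so run a pilot in both regions.

1. Stain consecutive sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Keep formic acid retrieval off the dye sections, and agree their handling with your safety officer.
2. Include your positive mouse tissue to show that the staining worked.
3. Find thioflavin-positive, PrP-positive cores before looking at pFTAA. This matters most, because plaques chosen by pFTAA brightness cannot reveal what it misses.
4. Score centres and rims separately, checking Aβ in every animal. Adopt pFTAA only where it reproduces the cores, and otherwise use thioflavin S.
5. Report 100 × confirmed core area / sampled tissue area, excluding any Aβ rims. List total PrP staining separately, since it includes nonamyloid deposits.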